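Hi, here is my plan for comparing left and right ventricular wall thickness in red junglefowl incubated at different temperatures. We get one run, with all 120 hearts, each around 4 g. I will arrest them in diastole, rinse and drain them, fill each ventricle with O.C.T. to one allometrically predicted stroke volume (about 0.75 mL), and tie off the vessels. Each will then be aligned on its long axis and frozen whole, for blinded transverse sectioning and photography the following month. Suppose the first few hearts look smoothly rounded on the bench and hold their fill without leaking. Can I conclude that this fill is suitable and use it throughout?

Wall thickness depends on both the amount of muscle and how far it is stretched. Diastolic arrest limits differences in contraction, alignment limits oblique cuts, and blinding handles scoring bias. A month of well-sealed frozen storage should matter little. The remaining question is whether the fill preserves a comparable geometry.

A 4 g heart contains about 3.8 mL of tissue, so 1.5 mL across both ventricles is a substantial load. Stroke volume is smaller than end-diastolic volume in life, which argues against gross overfilling, but an allometric prediction can miss a particular species considerably. The thin right ventricle is also much more compliant than the left and, once excised, lacks its normal external support. It could balloon while remaining smooth and watertight. Holding the fill therefore mainly shows that the ligatures work, and roundness is equally consistent with overdistension.

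Freezing adds a change that bench inspection cannot assess. O.C.T. is mostly water and expands by several percent, here inside tied chambers whose walls freeze first. That is a small linear change, but it could split an already stretched right wall. Even without tearing, a fixed volume stretches smaller hearts more. In a thin wall surrounding a fixed cavity, 10% less muscle gives about 10% less thickness, compared with about 3% if the cavity scales with the heart. An incubation effect on heart size could thus resemble selective wall thinning. All of this would emerge only after the 120 hearts were committed, if it were noticed at all.

Bench appearance therefore leaves a real, irreversible risk of distorted walls, and does not justify using this fill throughout. Before the run, a few spare hearts of similar size should be frozen and sectioned at 0.75 mL and lower fills, to find one that opens both cavities without ballooning or tearing. That fill should then be scaled to each heart's mass.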